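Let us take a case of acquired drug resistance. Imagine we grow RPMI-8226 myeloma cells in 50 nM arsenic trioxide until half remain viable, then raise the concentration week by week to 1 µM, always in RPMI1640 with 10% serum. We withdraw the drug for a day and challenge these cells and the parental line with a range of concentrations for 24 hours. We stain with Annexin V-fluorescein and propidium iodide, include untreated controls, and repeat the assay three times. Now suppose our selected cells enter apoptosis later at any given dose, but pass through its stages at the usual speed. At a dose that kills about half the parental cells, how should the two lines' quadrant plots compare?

Annexin V detects accessible phosphatidylserine, while propidium iodide enters cells whose membranes have failed. Apoptotic cells therefore move from double-negative to Annexin-only to double-positive. Arsenic trioxide contributes no interfering fluorescence, and untreated controls reveal any death left over from selection or handling. If there were no resistance, the two lines would give similar plots at matched doses.

Weeks of culture could independently shift glutathione content and arsenic sensitivity. To account for the result, however, that drift would have to rival the effect of sustained selection through a twentyfold concentration increase. This is unlikely in an established line kept in the same medium. Parental cells passaged alongside would check the attribution, but the cause of the delay does not alter the predicted staining.

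Timing affects how the dying cells are distributed. Later entry means fewer cells have begun apoptosis by 24 hours, and fewer have had time to lose membrane integrity. Because transit speed is normal, there is no additional hold-up in the Annexin-only stage.

The selected line should therefore show more cells in the double-negative, lower-left quadrant than the parental line's roughly 50%, with fewer Annexin-positive cells overall and fewer in the double-positive, upper-right quadrant. The Annexin-only quadrant will probably also be smaller, although it could be similar or larger if the parental wave has mostly passed through it. Propidium-only events should remain scarce in both. Total Annexin positivity is the clearest measure of the difference.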